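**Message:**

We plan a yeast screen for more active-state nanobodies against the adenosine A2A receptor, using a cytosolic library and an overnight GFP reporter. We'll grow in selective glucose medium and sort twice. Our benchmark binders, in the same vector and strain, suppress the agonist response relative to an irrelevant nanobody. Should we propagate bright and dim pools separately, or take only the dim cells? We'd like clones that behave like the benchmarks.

**Reply:**

Whenever a stabilizer is made beside its target, it may add working copies as well as obstruct them, so the sign of the readout is open to question. With an angiotensin receptor in yeast, active-state nanobodies can raise stimulated output twofold to beyond tenfold at an unchanged baseline, probably because extra surface receptor more than repays the competition with G protein.

For that to defeat a dim gate, the gain in delivery must exceed the loss per receptor. The binding site couldn't tell you whether it does, but your benchmarks can: in your exact format, inhibition wins. Take only the dim cells with agonist present, placing the cutoff where benchmark cells are most enriched over the control.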